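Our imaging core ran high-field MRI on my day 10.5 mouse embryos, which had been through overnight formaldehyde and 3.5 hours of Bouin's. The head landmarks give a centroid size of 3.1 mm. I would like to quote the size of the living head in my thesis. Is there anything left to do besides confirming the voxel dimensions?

Embryonic mouse heads treated with Bouin's can be 26–27% smaller in linear size before they reach any instrument. Accurate voxels cannot recover that loss, and a standard 10–20% adjustment falls short. Calculate 3.1 / 0.735 and quote approximately 4.2 mm, alongside the raw value and divisor. Experience elsewhere is mixed, so test that divisor by measuring a spare litter fresh and again after your protocol. Formaldehyde–glutaraldehyde fixation loses only around 2–8%, but well-preserved size is no assurance of faithful shape if specimens are imaged in air.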